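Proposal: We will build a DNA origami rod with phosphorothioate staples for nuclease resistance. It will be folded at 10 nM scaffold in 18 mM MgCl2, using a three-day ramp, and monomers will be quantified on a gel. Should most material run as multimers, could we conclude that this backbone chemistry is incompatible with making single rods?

Review: You test only one, very intensive, condition. Yields often turn downward beyond moderate drive. In yeast, two strong DNA nicks can expand a gene array less than a strong and a moderate one, possibly because simultaneous breaks hamper repair.

Ordinary multilayer origami can fold in one to four hours, and extra warm time mainly adds multimers, probably by association of finished structures. If modified rods behave similarly, you would reject usable chemistry because of the ramp.

Please measure their own folding window, since the modification may shift it. Record light scattering while cooling from 67 °C at 30 minutes per degree. Anneal only at the steps with large rises, each until its plateau, then cool quickly to 4 °C. Judge the chemistry from that gel and images of its monomers.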